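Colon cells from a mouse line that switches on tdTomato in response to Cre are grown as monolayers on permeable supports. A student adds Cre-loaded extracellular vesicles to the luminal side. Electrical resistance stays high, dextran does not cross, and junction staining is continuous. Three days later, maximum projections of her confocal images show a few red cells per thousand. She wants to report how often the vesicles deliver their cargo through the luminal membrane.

Return to the stacks and locate every red cell in XZ and YZ, counting cells within the sheet separately from cells above it.

**1. Why are the projections inadequate when the barrier is sound?**

A sound barrier can have unpolarized cells lying on it. They meet the vesicles first and may expose receptors normally hidden basolaterally. Projection merges them with the monolayer, and choosing only the top slices favors them further.

**2. What should she calculate?**

Using nuclear, ZO-1 and outline stains, she should define the sheet with tdTomato hidden. An integrated cell has its nucleus among its neighbors' and shares their junctional belt. She reports 100 × integrated positives / all integrated cells, lists overlying cells separately, and recalculates with ambiguous cells included. About 100 integrated positives give ±20% relative precision.

**3. If most red cells lie on top, has luminal delivery failed?**

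Not necessarily, because they may have received Cre within the sheet and then been extruded. She should compare overlying cell numbers against unexposed supports, image earlier days and examine luminal washes. Positives seen first in the sheet and later above it point to extrusion.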